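What does an empty patch of agar share with a leaky sheet of cells?

Around a spot of antibiotic, resistant laboratory E. coli usually form colonies within two days. Under sulfonamides they grow so slowly that plates need about a week. Read at the usual time, the bare zone falsely suggests that nothing is resistant.

Many blood-brain barrier models made from human stem cells seal in two days. Mouse versions need about a week, and nobody knows why. Tested on the human timetable, sound mouse cultures appear defective. Both mistakes come from borrowing a faster system's deadline.

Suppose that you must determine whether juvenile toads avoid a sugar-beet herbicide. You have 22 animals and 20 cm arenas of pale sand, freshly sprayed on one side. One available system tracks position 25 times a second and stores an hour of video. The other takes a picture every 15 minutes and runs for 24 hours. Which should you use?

Look at when each system stops. Whatever is still pending at that moment will be recorded as a failure to respond.

| Case | Slow event | Early deadline | False verdict |
|---|---|---|---|
| Bacteria | Colony growth | Two days | No resistance |
| Mouse cells | Sealing | Two days | No barrier |
| Toads | Choosing ground | One hour | No avoidance |

The tracker therefore risks understating avoidance. The match has one limit: plates and cell layers can be judged by a late reading, whereas toad behaviour may also depend on time of day, so you need the whole daily cycle.

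Use the second system. Toads can spend about half of the first hour on a product that they clearly avoid across 24 hours, so neither an early null nor its confidence interval rules out a strong response. Infrequent pictures, by contrast, shift mean occupancy by only about a percentage point. Add infrared lighting, exclude a 2.5 cm boundary strip, and test the animals' full-day occupancies against 50%.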